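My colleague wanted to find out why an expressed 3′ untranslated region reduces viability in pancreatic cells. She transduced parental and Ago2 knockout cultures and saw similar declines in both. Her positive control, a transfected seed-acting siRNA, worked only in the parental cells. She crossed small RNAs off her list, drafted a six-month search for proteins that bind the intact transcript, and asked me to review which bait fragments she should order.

I advised holding the order, because the search rests on an exclusion she has not established. Other Argonautes can repress through seeds, and expressed shRNAs can keep working in an Ago2 knockout that no longer responds to a transfected siRNA. Laboratories disagree on this, so she should check her own cultures.

She needs at least two known seed-acting shRNAs and a scrambled hairpin, with vectors, selection and timing comparable to her transcript's. After confirming expression, she should compare each construct with its negative control within each genotype.

If the knockout rescues viability with the shRNAs but not with her transcript, she has evidence against RNA interference and good reason to order baits. If the shRNAs still work, she knows only that Ago2 is dispensable here. She should then remove more Argonautes, repeat the controls, measure Ago4 and try a second line. Sequencing small RNAs from a T6B peptide pulldown of all four Argonautes, against empty vector, would show whether her transcript supplies guides. Meanwhile, both mechanisms remain open.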